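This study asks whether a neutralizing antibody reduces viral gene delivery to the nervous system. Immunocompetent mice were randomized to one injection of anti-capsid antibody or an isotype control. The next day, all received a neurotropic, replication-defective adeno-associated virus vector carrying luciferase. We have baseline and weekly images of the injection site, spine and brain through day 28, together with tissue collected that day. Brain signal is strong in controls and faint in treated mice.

A hasty report might call the faint signal a mere delay and demand months of further observation, which would misread this experiment. That concern arises when one antibody dose holds back a replicating neurotropic virus. Infection can then continue outside the brain, rebound two to three weeks after dosing, and kill even immunocompetent animals more than two months after infection. Laboratories report mixed results on this, so anyone using a replicating virus should check it with long follow-up at each dosing time.

Our vector cannot replicate. There is no multiplying population at the injection site to overtake the antibody, so we will use the standard endpoint comparison.

1. An analyst blinded to treatment will draw identical regions over the injection site, spine and brain. The analyst will confirm that substrate timing was consistent and that no images are saturated.
2. We will record total photon flux for each region and plot each mouse's course against its baseline.
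3. The primary outcome will be log10 brain flux on day 28, with the mouse as the unit of analysis.
4. We will compare groups by Welch's t test. If d is the treated mean minus the control mean on the log scale, the percentage reduction is 100 × (1 − 10^d). We will convert the 95% confidence limits in the same way.
5. Where treated signal is indistinguishable from background, we will report the reduction as a lower bound.
6. We will measure vector genomes in the stored brain tissue by quantitative PCR, since faint light does not mean that no vector arrived.

If flux and genome counts are both clearly lower in treated mice, we will conclude that the antibody reduced delivery to the brain. No relapse monitoring is needed.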